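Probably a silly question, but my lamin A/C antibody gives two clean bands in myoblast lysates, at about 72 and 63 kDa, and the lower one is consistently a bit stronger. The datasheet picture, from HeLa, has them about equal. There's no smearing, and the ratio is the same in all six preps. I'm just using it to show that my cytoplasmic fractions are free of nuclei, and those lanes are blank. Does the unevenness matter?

No, the unevenness doesn't matter. Those bands are the sizes you'd expect for lamin A and lamin C, which are splice products of the same gene, and their ratio varies between cell types. There's no reason for myoblasts to match HeLa, and two clean bands in the same proportion across six preps is just what a well-behaved antibody gives.

Your blank cytoplasmic lanes are good evidence that those fractions are free of nuclei, provided a nuclear or whole-cell lane on the same blot is clearly positive. For the figure, load equal cell equivalents, show both bands, and include GAPDH or tubulin to show that the cytoplasmic lanes contain protein. Then carry on as you are.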